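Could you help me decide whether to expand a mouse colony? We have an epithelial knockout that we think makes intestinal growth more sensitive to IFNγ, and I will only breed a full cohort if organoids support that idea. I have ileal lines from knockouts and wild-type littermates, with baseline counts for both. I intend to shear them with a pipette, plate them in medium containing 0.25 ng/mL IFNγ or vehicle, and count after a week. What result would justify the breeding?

An organoid count reflects how many fragments survived passaging, and freshly sheared fragments are unusually vulnerable to IFNγ. Your dose reduces establishment when given within minutes of disruption, although it does not after 90 minutes of recovery. A knockout that simply suffers more damage during shearing could therefore appear to have a growth defect under IFNγ. Normalizing to vehicle will not help, because those wells never experience injury and cytokine together.

I would base the decision on this schedule.

1. On day 0, make one pooled suspension per line and write down when you sheared it. Seed about 100 fragments per 30 µL Matrigel dome.
2. Cover the set domes with 500 µL of ENR (EGF, Noggin and R-spondin medium) without cytokine. This is the change that matters most.
3. Give every line the same 24-hour recovery, count established organoids, and then start IFNγ or vehicle.
4. Refresh on day 3 and return to plain ENR on day 5. Your week of treatment would add a second problem, as five days can reduce Lgr5-positive stem cells. Four days is a practical choice without a guarantee of safety.
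5. On day 6, record number for survival and area for growth.
6. Split at equal ratios on day 7 and count on day 10. For each line, relative growth is the treated count divided by the vehicle count.

The timing evidence comes from one laboratory, and your knockout may recover differently. In the first run, add immediate IFNγ and vehicle wells for both genotypes, and calculate viable organoids per fragment seeded. Loss only with immediate dosing points to injury. If delayed wells also lose organoids, try longer recovery or less cytokine.

Breeding is justified on your hypothesis if recovered knockout cultures consistently show lower vehicle-normalized area and relative growth than wild type, across lines from independent mice.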